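A polyploid plant with both copies of a gene interrupted can still give a wild-type PCR band. The primers amplify a related locus of equal length, and only sequencing exposes the substitution.

Nanodiscs, small belted patches of membrane, also mislead. Discs holding two proteins can leave a sizing column late, where one-protein discs were expected, probably because the extra protein displaces lipid.

In both, size is mistaken for identity.

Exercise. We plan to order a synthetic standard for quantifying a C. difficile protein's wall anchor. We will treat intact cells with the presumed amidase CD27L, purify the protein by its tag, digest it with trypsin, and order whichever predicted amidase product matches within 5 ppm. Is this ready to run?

Solution. Here too, one measurement must identify a molecule that has close relatives. The mass match is our PCR band, and the related locus is a tetrapeptide stem lacking its first alanine. It adds 372.164 Da, exactly as an untrimmed tripeptide does, so we could buy the wrong isomer.

This preparation can yield stems beginning at D-Glu, through an unidentified activity, so the single alanine is most likely C-terminal. Add trimmed candidates and fragment the peptide before ordering. Losses of 129.043 Da with alanine retained, and of 89.048 Da, indicate Glu first and Ala last. Losses of 71.037 and 200.080 Da indicate the tripeptide. Order the structure that several ions support.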